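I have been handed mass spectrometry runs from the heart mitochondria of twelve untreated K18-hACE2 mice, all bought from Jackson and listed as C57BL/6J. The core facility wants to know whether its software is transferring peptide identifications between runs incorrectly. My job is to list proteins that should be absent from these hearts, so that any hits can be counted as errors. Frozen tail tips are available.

NNT looks like an easy entry, since C57BL/6J has a deletion that eliminates the full-length protein. But this transgenic line began on C57BL/6J × SJL/J, and SJL/J has intact Nnt. A Jackson invoice doesn't tell me which allele these animals inherited. All twelve could be carriers, in which case I would be counting real peptides as software errors.

So the tails come first. I'll run a PCR that distinguishes the intact and deleted alleles on all twelve, alongside known controls for each. Testing a couple won't do, because even backcrossed colonies can contain a mixture. I could skip this only if both parents were verified homozygotes, and I have no such records.

Then I'll write an expectation for each mouse. With one or two intact copies, full-length NNT should be present. With two deleted copies, it should be absent, and only those hearts are candidate negatives. If the PCR fails, either outcome is plausible, so that sample stays out of the error count. The peptides can't settle the genotype here, because their reliability is what we are testing.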